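Does a longer culture always give a clearer answer? Natural killer cells in mixed blood cultures release their granules less readily after three days in low oxygen. After a week, release matches that of controls, although killing is still impaired. Someone testing release only then would miss the suppression.

Stem cell screeners can also lose by waiting. Factors that strongly trigger differentiation act within a day, but the affected cells subsequently fall behind their multiplying neighbours and become scarce in the pool. In both assays, the culture goes on changing until a real effect is hard to detect.

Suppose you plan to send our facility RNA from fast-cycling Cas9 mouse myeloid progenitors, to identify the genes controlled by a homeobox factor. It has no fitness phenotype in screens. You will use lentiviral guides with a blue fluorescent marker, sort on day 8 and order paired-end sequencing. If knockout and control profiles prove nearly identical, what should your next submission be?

Your sorted cells will include both nulls and cells with working alleles. The nulls might be outgrown, like the differentiating stem cells. Alternatively, they might stay and compensate, so that the readout looks normal despite a lasting defect, as granule release does. Neither explanation is proven, but both would make you undercount targets, however many reads you bought.

Send us earlier samples before accepting the negative. A substantial signature on days 3–5 can disappear by about day 7, even in guide-positive cells and without a fitness phenotype. This isn't seen in all laboratories, so we recommend checking days 2, 3, 4, 5 and 7. For a single collection, use day 4, or day 2 for essential genes. Supply three separate guides, eight replicates of a few hundred cells, and same-day non-targeting and safe-locus controls. Measure frameshifts and protein at each harvest. If the signature fades as frameshifts decline, suspect selection, and if it fades while protein loss persists, suspect compensation.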